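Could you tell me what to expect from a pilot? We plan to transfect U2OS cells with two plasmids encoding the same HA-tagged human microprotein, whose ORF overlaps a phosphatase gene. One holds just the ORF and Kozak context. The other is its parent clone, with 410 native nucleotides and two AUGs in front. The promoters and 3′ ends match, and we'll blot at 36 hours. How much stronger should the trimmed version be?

Your trimming makes two changes at once: it removes rival start codons, and it removes the sequence around them. Those changes can pull in opposite directions. Within a given leader, upstream AUGs repress, but the leader itself can help a later start to be recognised, by a mechanism that remains unknown.

Your short plasmid is therefore free of two competitors, but may also have lost something that keeps ribosomes from scanning past the microprotein's AUG. It could be the weaker of the two, or even blank despite ample mRNA, and you might blame the DNA preparation or decide that the upstream AUGs are stimulatory. I can't offer a fold change. Many small ORFs do well alone, and the contrary evidence rests on one gene in one cell line.

Be ready, though, for the parent to win, because the help from native upstream sequence can exceed the repression from its AUGs. Check that the parent reaches the transcript's 5′ end, and add a third plasmid with that full leader and both AUGs mutated. This separates your two changes, and if your gene depends on its leader, it should give the strongest band. Measure mRNA alongside protein for all three. Do the ranking with plasmids in U2OS cells, as transfecting RNA can narrow the gap and an extract can put the short version on top.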